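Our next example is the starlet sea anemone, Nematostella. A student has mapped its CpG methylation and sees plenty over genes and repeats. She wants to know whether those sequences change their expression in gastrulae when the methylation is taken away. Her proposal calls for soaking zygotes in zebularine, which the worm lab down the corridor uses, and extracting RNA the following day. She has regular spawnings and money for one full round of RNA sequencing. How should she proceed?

She should make the drugs compete before she spends that money. A cytidine analog that one invertebrate tolerates can poison another. In Nematostella embryos, expect zebularine, decitabine and 5-azacytidine all to be very toxic for little demethylation. The non-nucleoside inhibitor GSK-3484862 can remove most of the methylation and leave the embryos looking normal.

Results vary between labs for reasons nobody knows, so she checks for herself. She divides at least three independent crosses among GSK-3484862 at around 5 µM, a zebularine series from 10 to 100 µM, and matching solvent controls. She follows cleavage, gastrulation and survival. Then she uses shallow enzymatic methyl sequencing, with conversion controls, to find the fraction of CpG calls that are methylated.

The winner is the lowest dose giving a repeatable drop in properly patterned gastrulae. Call that drop d, and call the standard deviation of the control-minus-treated differences s. About 8(s/d)² + 2 crosses gives her 80% power to detect it.

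In the final samples, she verifies the global drop and asks whether responding loci were methylated to begin with. To attribute their response to demethylation, she will still need independent support, such as a genetic knockdown.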